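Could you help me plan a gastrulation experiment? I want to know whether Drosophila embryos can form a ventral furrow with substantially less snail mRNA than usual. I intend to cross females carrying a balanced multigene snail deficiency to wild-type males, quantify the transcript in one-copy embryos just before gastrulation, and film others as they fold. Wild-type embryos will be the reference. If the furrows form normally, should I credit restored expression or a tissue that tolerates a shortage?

The apparent shortage of snail mRNA depends on which parent carries the deficiency. Carrier mothers give a one-copy to two-copy ratio roughly 0.25 above that from carrier fathers. Your cross alone could therefore suggest full restoration where the opposite cross would show a deficit.

Add deficiency males crossed to females of your reference strain. Stain both sets of embryos in one batch with the reference embryos and genotyped two-copy siblings, all at the same stage. For each direction, divide the one-copy mean by the reference mean to obtain R. The share of lost expression restored is 2R − 1. If, as is likely, the carrier mother's genotype lifts expression, her two-copy offspring may read high too.

Film both crosses, and pair each set of movies with its own R. Normal folding at a clearly reduced R supports tolerance.

Where the ratios differ, give both and work initially from the paternal one. If a precise snail deletion reproduces that value, you can rest a numerical claim on it. Set up the second cross before choosing between restoration and tolerance.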